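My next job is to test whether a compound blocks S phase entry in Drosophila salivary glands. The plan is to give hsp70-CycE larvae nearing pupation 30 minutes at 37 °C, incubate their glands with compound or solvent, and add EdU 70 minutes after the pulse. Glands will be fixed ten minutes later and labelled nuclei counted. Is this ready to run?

EdU toxicity is the familiar concern, but ten minutes followed by fixation leaves it little time to matter.

I am less comfortable with taking a strong stimulus on trust. When the means of starting a process also stresses the cells, turning it up can lower the output. In bacterial mating, surplus donors can yield fewer edited recipients, because repeated mating kills them.

Heat is my equivalent of donor pressure, although what I stand to lose is punctual entry. If the solvent controls have barely started at 70 minutes, there will be nothing to inhibit, and an effective compound could look inactive.

So the plan needs changing. The 37 °C shock delays and scatters entry, probably through uneven recovery from arrested transcription. I will pulse for 30 minutes at 35 °C, keeping larvae about to pupate for their low natural replication. In intact larvae, entry then runs from about 70 to 90 minutes after the pulse. Cultured glands may differ, so I will confirm that window in solvent alone, and label at 90 minutes if it holds.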